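Hold one part of a model at the wrong setting, and the parts that can move will go wrong to make up for it. Take a dye that reports cell voltage. Calibrate it assuming too much sodium and chloride permeability, and your calculated voltages bunch together. The fitted sensitivity rises to compensate, and the curve looks lovely.

Or take an energy profile from a simulation. Tell the fitting program that sampling error is the only noise, and it explains every other discrepancy with spurious little bends. In neither case does agreement with the data warn you.

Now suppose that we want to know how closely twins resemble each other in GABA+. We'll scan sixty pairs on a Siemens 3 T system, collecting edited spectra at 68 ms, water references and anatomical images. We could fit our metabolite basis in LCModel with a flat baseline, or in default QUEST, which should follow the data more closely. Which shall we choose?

What have we held fixed? We've set everything except metabolites to zero, so something else must move. Macromolecules make about half the 3.0 ppm peak, and an unrelated feature sits at 3.2. In QUEST, GABA probably spreads over both, its width giving way like the profile's smoothness and its area rising like the dye's sensitivity. Our twin resemblance could partly describe that contaminant.

Choose LCModel, and accept the residual peaks, because the cleaner fit follows tissue differences between people less faithfully. Better still, add a two-proton Gaussian, 14 Hz wide, at 3.0 ppm and count it with GABA. Look at the averaged components to make sure that they stay off 3.2. Then compare methods by how their water-referenced values, before tissue correction, rise with grey matter fraction, bootstrapping whole twin pairs.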